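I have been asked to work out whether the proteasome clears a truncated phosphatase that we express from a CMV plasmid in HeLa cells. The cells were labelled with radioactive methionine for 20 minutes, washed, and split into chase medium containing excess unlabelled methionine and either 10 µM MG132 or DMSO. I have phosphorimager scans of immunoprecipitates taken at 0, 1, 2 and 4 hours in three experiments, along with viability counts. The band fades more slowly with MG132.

My first question is whether the drug could have changed how much of this protein was made. That matters on an ordinary western blot, because a CMV promoter does not protect the transcript from MG132. After a long, high dose, the mRNA can fall and take the protein down severalfold in both cells and medium.

Here, though, the label went in before the drug did. Every sample began with the same pool of radioactive protein, and anything made during the chase is essentially invisible on these scans. A change in mRNA cannot explain the difference, so I can analyse the decay as usual.

I will subtract background, divide each band by its time-zero value, and plot the natural logarithm of that fraction against time. The negative of the slope is the loss rate k, and the half-life is ln(2)/k. I will fit each experiment separately and compare the paired rates. If the slowing is consistent and viability is comparable, I will report that the result supports proteasomal degradation and suggest epoxomicin as confirmation.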